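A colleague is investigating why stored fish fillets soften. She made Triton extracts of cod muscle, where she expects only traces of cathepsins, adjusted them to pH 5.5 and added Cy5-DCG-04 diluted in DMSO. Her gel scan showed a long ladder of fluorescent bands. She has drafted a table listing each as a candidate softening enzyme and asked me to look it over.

Hydrolyse the probe and repeat the labelling before listing any enzymes. The stock is an ethyl ester, and with so little protease present, most of that ladder could be nonspecific. Just before use, incubate the probe for one hour in 10 mM NaOH and 10% DMSO to make the free acid, then label at 1 µM. This can clear background that hides real cathepsins. The evidence is qualitative and comes from another organism, so run both forms side by side, with and without E-64, and list only bands that E-64 blocks.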